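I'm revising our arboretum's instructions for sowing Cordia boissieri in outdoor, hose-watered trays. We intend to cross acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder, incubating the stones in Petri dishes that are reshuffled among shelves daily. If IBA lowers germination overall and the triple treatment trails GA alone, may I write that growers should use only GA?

Many would ask about uneven incubator temperatures, but your reshuffling deals with those. I would ask why one set of conditions should be equally kind to such different preparations. Whichever is furthest from its preferred conditions will look worse than it can be. Cell biologists meet this when a medium tuned for adult pituitary cells masks the much greater growth of newborn ones.

Your disadvantaged candidate is the triple treatment. Constant wetness may let IBA powder foster mold, while GA alone may benefit from never being rinsed off. Those causes are unproven, but in this species the ranking can invert outdoors, so your instructions could recommend something no better than untreated seed.

Report that result as applying to dishes, and retain acid and IBA until the trays have answered. Compare the full combination with acid plus GA, each single treatment and untreated stones, about 70 apiece, over at least two months. Meanwhile, recommend 120 minutes in 95% sulfuric acid, followed by neutralizing, washing and drying, then 24 hours in 100 mg/L GA, and finally 3% IBA powder on the dried stones.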